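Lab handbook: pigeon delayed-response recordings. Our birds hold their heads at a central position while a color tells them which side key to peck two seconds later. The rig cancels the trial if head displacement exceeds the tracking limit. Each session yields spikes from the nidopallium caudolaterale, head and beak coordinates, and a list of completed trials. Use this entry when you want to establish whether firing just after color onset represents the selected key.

Try to predict the instructed key from each bird's head motion before you interpret its spikes.

1. Take completed trials only. The tracking limit caps the size of a lean, but smaller leans can still point toward the correct key and affect firing.
2. Subtract coordinates measured before color onset, since a reference taken during the color can absorb an early turn.
3. Run cross-validated linear discriminant analysis on cue and delay coordinates, one bird at a time, because birds have different habits.
4. Repeat with shuffled key labels to learn what accuracy arises by luck.
5. Plot head and beak traces beside neural selectivity, because a brief turn could explain an equally brief burst.
6. Look for that burst in birds whose motion predicts nothing. This is the deciding comparison, and selection claims should rest on these birds. Label tuning in the others as possibly movement-related.
7. State the limits. A contrast between a few birds is only correlational, and neck tension without displacement needs electromyography to detect.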